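How can a real response score as nothing?

Zinc can keep some chytrid fungal spores alive in an inhibitor without letting them grow. Judged by growth during exposure, they resemble dead spores, and their protection emerges only in fresh medium.

Macrophages approach an infected ear in four-day-old zebrafish but enter it poorly, and nobody knows why. Counting only those inside understates recruitment. In each case, scoring requires a second achievement beyond the one being studied.

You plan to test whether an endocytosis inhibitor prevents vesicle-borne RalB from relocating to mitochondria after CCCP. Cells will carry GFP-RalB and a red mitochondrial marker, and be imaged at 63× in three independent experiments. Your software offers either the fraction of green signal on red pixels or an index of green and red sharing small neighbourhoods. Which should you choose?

The first option carries a similar hidden requirement.

| Event | Also required | Overlooked |
|---|---|---|
| Spore survival | Growth | Arrested spores |
| Macrophage arrival | Entry | Cells around the ear |
| RalB arrival | Shared pixels | Neighbouring vesicles |

Uninhibited cells could therefore look unresponsive, concealing any effect of the inhibitor. The spores need a later look, whereas these images, like the ear, need a wider one.

CCCP tends to put Ral puncta next to mitochondria, where overlap misses them. Check line profiles with and without each drug, and if the peaks are offset, use the neighbourhood index for every group. Choose its window on pilot controls, doubling from 4 pixels, and lock that size before testing the inhibitor.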